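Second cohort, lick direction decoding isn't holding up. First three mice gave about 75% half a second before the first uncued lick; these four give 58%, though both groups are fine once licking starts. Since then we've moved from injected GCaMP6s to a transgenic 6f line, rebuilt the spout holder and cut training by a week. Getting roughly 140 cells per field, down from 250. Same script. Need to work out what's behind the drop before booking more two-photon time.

My first suspect is the spout holder. If the old geometry encouraged mice to shift their jaw or posture towards one side before contact, your 75% may partly have been decoding movement. Spout distance or sensor changes can also shift the detected lick time. Compare any video across cohorts, realign to the first visible movement and try decoding direction from video alone. If the old advantage disappears, use movement onset from now on.

Next is weaker signal. Fewer cells and the smaller transients of transgenic 6f could lose a subtle preparatory signal while sparing the large lick response. Subsample the old data to 140 cells about 100 times, matching trial counts and left/right balance, then add noise to match the new recordings. This takes an afternoon, so run it first. If accuracy approaches 58%, collect more cells and trials, or return to injected 6s.

Third, shorter training may have left choices less planned or less stereotyped. Compare side bias, dependence on the previous choice and decoding across sessions. Improvement over days argues for restoring the week, which you can do off the microscope.

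If a gap remains, compare how long activity patterns persist in each cohort, allowing for the slower decay of 6s. Aligning to an uncued lick can make slower activity decodable earlier without it forecasting any better. To check, predict the next lick's direction in held-out blocks from past-only windows taken regularly throughout the wait, and see whether the old mice still do better.

Plot each mouse separately too, because with three against four, one or two animals can drive the gap. If nothing explains it, restore the old spout position, train the current mice another week and book just one session each, with face video.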